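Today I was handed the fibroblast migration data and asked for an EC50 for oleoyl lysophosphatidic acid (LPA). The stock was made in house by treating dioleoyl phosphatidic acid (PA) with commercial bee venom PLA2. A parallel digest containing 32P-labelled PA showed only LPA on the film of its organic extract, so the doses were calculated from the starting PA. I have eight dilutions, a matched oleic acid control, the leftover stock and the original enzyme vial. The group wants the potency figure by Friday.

My EC50 can only be as good as the doses, and nobody measured those. Bee venom PLA2 can bring along phosphatase activity that converts LPA to monoolein. The film would miss this, since the label leaves in the aqueous phase. The cells may therefore have received less LPA than we think, along with a lipid that the oleic acid control does not cover.

I cannot borrow a correction factor. The evidence is qualitative, from a fluorescent ether-linked substrate, and the phosphatase was never isolated. I need to do the following.

1. I will first isolate LPA from a measured portion of the stock and assay its phosphate, because that sets my dose axis. For labelled material, LPA counts divided by the PA's decay-corrected specific activity would also work.

2. I will run the stock in hexane/diethyl ether/acetic acid, about 60:40:1, against monoglyceride, diglyceride and fatty acid, then stain with primuline. A phospholipid solvent would pile these up at the front. Diglyceride would hint that PA is also attacked.

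3. I will repeat the tracer digest as a time course with the same vial and an enzyme-free blank, adding backbone-labelled PA if we have some.

4. I will count the input and both layers, extracting stray aqueous LPA into butanol so that I do not mistake it for phosphate. Then f = (digest phosphate counts − blank phosphate counts) / input counts. If everything passed through LPA, a mole of PA leaves 1 − f moles of LPA, f of monoolein and one of oleic acid. That alone inflates the nominal EC50 by a factor of 1/(1 − f), before extraction losses.

5. If monoolein is present, rescaling cannot remove any effect it had on migration. I will remake the stock with a shorter digest or less or cleaner enzyme, purify it by preparative TLC, restain, quantify and request a repeat assay.

If monoolein and phosphate release are both negligible, I can treat the stock as LPA plus oleic acid and fit against the measured doses. Until then, I am recording it as crude LPA with fatty acid and possibly monoolein.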